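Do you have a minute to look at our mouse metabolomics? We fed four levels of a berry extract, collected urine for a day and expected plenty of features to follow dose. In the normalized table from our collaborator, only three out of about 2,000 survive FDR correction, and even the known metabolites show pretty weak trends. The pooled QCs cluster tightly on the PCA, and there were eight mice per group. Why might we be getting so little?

My first suspect is the normalization, since even the known metabolites barely follow dose. Mouse urine varies a lot in concentration, and the correction can mislead. Total signal scaling flattens trends if berry metabolites make up much of the signal, creatinine can shift with treatment, and QC drift correction alone leaves dilution untouched. Tight QCs only show that the measurement is repeatable.

Ask your collaborator for the raw peak areas and exactly what was done. Plot a few known metabolites against dose using raw areas, the current values, probabilistic quotient normalization, and area times urine volume if you have it. If any alternative clearly sharpens the trends, you have your likely answer. Multiplying by volume may not beat raw areas, since a full day's collection can already average out some dilution and lost urine adds error.

If the trends stay weak, look at the shape. Wide scatter suggests uneven intake or collection, so check food records, spillage and cage effects. High levels in controls suggest background polyphenols from grain-based chow, which calls for a purified diet next time. A plateau suggests saturated absorption or detector response, and rerunning a few samples diluted will separate those.

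Eight per group is also modest for 2,000 tests. Remove blank-related features and those with QC CVs above 30%, merge adducts, log transform, and test one dose trend across all 32 mice. Check too that a missing-value filter didn't discard features absent from controls, as those could be your best responders.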